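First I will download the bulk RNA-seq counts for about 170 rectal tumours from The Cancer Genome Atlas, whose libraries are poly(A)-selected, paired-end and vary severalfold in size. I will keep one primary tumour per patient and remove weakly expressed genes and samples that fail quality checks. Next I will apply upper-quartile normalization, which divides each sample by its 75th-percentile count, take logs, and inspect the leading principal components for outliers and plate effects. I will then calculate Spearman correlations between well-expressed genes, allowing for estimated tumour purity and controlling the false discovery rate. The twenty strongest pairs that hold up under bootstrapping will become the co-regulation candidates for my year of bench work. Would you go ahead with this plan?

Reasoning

Dividing by the upper quartile assumes that every gene's count rises in proportion to one sample-wide number. That is usually adequate for comparing group averages, but we are ranking correlations among tumours processed on different plates, with severalfold differences in library size. If size tracks RNA quality or preparation, some genes will rise more than proportionally and others less, and a single divisor cannot correct both.

After taking logs, two genes that depart in the same direction share a leftover technical term. If that term has the same variance as each gene's independent variation, unrelated genes will correlate at 0.5. Poly(A) selection offers one route, since degraded samples lose coverage of long transcripts together. Spearman correlation preserves this shared ordering, while bootstrapping and false discovery control will endorse it because it is consistent. Inspecting principal components may reveal the problem, but it does not remove it, and an effect confined to a subset of genes could escape notice yet fill our top twenty.

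Counting noise is less worrying, because well-expressed genes have plenty of reads even in the smaller libraries. Sample size is also adequate, as 170 patients give a standard error of about 0.08 near zero and less for strong correlations. Allowing for purity deals with much of the variation in tumour content, although not every difference in stromal composition.

Copy number remains a concern, however. Rectal tumours often gain or lose whole chromosome arms, so neighbouring genes rise and fall together through dosage alone. Those correlations would be strong and stable without implying a shared regulator, and purity adjustment would leave them largely intact.

We should not commit a year to the list as it would stand, since there is a substantial risk of misleading pairs, though we cannot yet say how many. We should rerank after adjusting each gene for log library size and plate alongside purity, then keep only pairs that also survive adjustment for each gene's copy number.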